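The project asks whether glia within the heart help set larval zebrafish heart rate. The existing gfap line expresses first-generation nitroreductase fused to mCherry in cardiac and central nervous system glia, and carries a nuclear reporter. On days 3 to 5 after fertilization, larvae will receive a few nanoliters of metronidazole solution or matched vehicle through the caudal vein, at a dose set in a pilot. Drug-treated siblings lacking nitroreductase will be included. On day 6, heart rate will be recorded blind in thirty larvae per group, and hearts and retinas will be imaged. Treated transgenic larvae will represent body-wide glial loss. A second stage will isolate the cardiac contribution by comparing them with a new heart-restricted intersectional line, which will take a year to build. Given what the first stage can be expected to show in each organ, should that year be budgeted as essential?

The year is essential only if the first stage removes glia from both the heart and the nervous system, leaving their contributions tangled. The enzyme is present in both places, but killing also depends on exposure. First-generation nitroreductase is inefficient and usually needs hours of bathing in millimolar metronidazole. A few nanoliters will be diluted many times over in the larva and then leak into the water, so each injection gives a fading pulse.

Where would that pulse do most harm? Blood from the caudal vein reaches the heart first, so cardiac glia should meet the highest concentration, although briefly. Metronidazole enters nervous tissue readily, so I cannot count on a barrier to protect the retina or brain, but they will receive diluted drug. A dose that works in one organ during the pilot need not work in the others.

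Killing some glia also provokes their replacement. In zebrafish, retinal injury drives surviving Müller glia to divide, and the radial glia of the brain and spinal cord are themselves progenitors. Sustained exposure could overwhelm that response, but after weak pulses I expect growth and repair to keep up. Cardiac glia might recover too, though a small population has fewer survivors to draw on. The likeliest informative result is therefore a depleted heart beside a nearly normal retina. The supposed body-wide group would then already approximate a cardiac ablation, and the new line would largely repeat it.

Drug toxicity and injection injury worry me less, because the enzyme-free siblings and vehicle group cover them. What remains is that the retina does not set heart rate, and normal counts on day 6 could conceal earlier damage. I would therefore count labeled nuclei in the hindbrain as well, and stain a few larvae for cell death during dosing.

I am only moderately confident of central sparing, but the first stage will test it cheaply. I would budget the year as a contingency, to be spent if heart rate changes and central glia prove substantially damaged.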